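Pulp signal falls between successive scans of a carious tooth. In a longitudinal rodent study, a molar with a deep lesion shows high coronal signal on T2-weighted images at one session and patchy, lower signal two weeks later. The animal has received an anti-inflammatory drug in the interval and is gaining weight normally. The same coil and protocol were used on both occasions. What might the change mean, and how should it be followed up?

The main concern is that the lesion has reached the pulp, leaving it severely inflamed or partly necrotic. In rat molars, the worst inflammation can appear dark around an exposure, possibly because free water falls, while the remaining pulp may still be viable. Weight gain offers little reassurance, since rodents often eat normally with a dead pulp and the drug may mask pain.

Resolving edema is the next possibility, although that should restore the pattern of healthy molars, whose horns are normally bright in young rats. Reparative dentin or fibrosis could also lower signal. Even with an identical protocol, a small slice shift or air in the cavity can mimic these changes.

First, register the two scans and compare the pulp with a sound molar, normalizing to muscle. Measure dark patches separately so bright neighboring pulp doesn't hide them. Then, within a few days, acquire T1-weighted images before and after intravenous gadolinium at 0.1 to 0.2 mmol/kg. Enhancement indicates perfused tissue, while its absence, when neighboring pulps enhance, strongly suggests necrosis. Assess crown and roots separately where resolution allows, because root pulp often survives longer.

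Add micro-CT to look for an exposure beside the dark patches, chamber narrowing or periapical bone loss, remembering that normal bone doesn't exclude early necrosis. If the result remains unclear, rescan in one to two weeks or take the tooth for H&E and a bacterial stain. Until severe inflammation and necrosis are both excluded, don't count the lower signal as a treatment response.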